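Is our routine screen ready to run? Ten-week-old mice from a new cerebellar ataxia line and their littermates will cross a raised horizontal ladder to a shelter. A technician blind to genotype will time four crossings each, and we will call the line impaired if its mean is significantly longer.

Observer bias would be the usual complaint, and blinding covers it. But you are inferring competence from speed, which recklessness can also supply, and a measure with two sources makes a group rich in one look rich in the other. In fly gut stem cells, a cell-death inhibitor can mimic a shape defect because it enlarges cells, for unknown reasons, and bigger cells have wavier outlines.

If your mutants scramble for shelter, their haste could hide their clumsiness, and your rule would pass them as normal. Among Huntington's models, motor-impaired BACHD mice can cross beams sooner than controls while slipping more. Not every laboratory finds such mice faster, and your line on a ladder is an open question.

Make two changes before starting. Use a two-sided test, since impairment may shorten the time. Then film a pilot at ten weeks, scoring starting delay, crossing time and missed rungs separately. If mutants arrive early but miss more rungs, treat that as a deficit and make errors your main endpoint.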